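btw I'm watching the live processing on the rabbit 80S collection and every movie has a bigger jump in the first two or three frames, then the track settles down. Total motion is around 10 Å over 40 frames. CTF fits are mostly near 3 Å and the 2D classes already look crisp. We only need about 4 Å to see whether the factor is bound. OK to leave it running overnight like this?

Yes, leave it running. A jump in the first two or three frames followed by a settled track is normal beam-induced motion, and 10 Å over 40 frames is well within what patch motion correction handles. With CTF fits near 3 Å and crisp classes, 4 Å looks very achievable. Keep all the frames and use dose weighting. Polishing can recover a little more from the early ones later, though you probably won't need it.

Before you go, check that there's enough disk space, that the queued squares will last the night and have similar ice, and that nitrogen fills and any energy filter slit centering are scheduled. Glance at the classes for a spread of views, too.

Seeing the factor will depend mostly on its occupancy, so the extra movies are worth having. A few tens of thousands of bound particles is usually enough for 4 Å on an 80S, which means aiming for around 300,000 good particles if only 10% carry it.

If you can, start a streaming refinement now so there's a map waiting in the morning. Don't be put off if the factor looks weak or absent there, because partial occupancy washes out in a consensus map. Run 3D classification without alignment, using a generous soft mask around the binding site, before deciding.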